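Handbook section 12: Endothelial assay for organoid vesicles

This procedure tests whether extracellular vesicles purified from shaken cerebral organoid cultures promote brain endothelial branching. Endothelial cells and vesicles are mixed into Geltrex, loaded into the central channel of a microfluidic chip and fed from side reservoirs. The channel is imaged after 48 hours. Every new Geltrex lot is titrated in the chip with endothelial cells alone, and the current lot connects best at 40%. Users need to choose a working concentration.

1. Confirm what goes into the gel and what holds it. Endothelial-only titrations point too dilute when a loose, shaken droplet serves to carry cells onto an embedded organoid. Those preparations start at 80%, because softer droplets break and networks can form on the tissue as the gel disappears. Here the shaking ends with vesicle collection. The chip contains no organoid, and its walls support the gel.

2. Use the titration optimum, currently 40%. The titration and the assay both measure connections within the same channel, so the result applies directly. Raising the concentration would sacrifice branching for strength you do not need.

3. Mix on ice, counting the vesicle suspension as part of the diluent. This keeps the final gel concentration equal between treatments.

4. Load at the cell density used for titration and set at 37°C. Changing density would itself alter connectivity.

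5. Include buffer-only channels and a preparation from unconditioned medium. These reveal effects of the buffer or purification.

6. Measure network length and junction density at 48 hours. Average channels within each vesicle preparation, since separate preparations are the independent replicates.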